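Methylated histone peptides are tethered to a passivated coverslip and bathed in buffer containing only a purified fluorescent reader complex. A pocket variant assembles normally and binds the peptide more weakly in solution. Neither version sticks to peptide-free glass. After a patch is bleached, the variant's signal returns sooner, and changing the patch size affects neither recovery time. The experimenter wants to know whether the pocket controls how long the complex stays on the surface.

Read the faster recovery as faster release from the peptide. Fluorescence returns when bleached molecules leave their anchors and bright ones replace them. In nuclei, those anchors include partners such as RNA polymerase II, which an assembled mutant can unexpectedly lose. This chamber contains no such partners, so only peptide binding remains. Because patch size does not matter, release limits recovery, and the bleached fraction decays as exp(−kt). Setting that fraction to one half gives the release rate k = 0.693/t½. Compare the residence times, 1/k, directly.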